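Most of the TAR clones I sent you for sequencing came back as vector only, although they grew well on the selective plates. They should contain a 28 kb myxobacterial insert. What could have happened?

Most likely the capture vector closed on itself in yeast, through end joining or short repeats in the hooks, or some was never cut. Empty vector carries the selectable marker, so it grows perfectly well. Even 5-FOA selection lets through clones with a damaged URA3, so if you used it, check that the uncut vector makes yeast 5-FOA sensitive.

The reads you already have should distinguish these. An intact cut site between the hooks suggests uncut or religated vector, so digest again and gel purify. Small deletions there indicate end joining, which URA3 counterselection reduces. You can combine this with long arms: put about 1 kb on either side of the whole pADH1-URA3 cassette and cut between promoter and gene. Reclosure then restores URA3 and kills the cell on 5-FOA, while capture removes the cassette. A junction at a shared repeat calls for new, unique hooks.

If you sent E. coli minipreps from PCR-positive yeast, suspect the transfer instead, because small empty plasmids transform much more readily. Restreak the yeast, retest, and electroporate into DH10B at 30 °C, using a low-copy backbone if deletions recur.

First, look at any clones that were not vector only, since one correct clone is enough. Then screen 100 to 200 yeast colonies in pools of ten, as a few percent positive is normal. Use a GC-tolerant PCR with 5% DMSO and a genomic DNA control, and send only clones positive for the middle and both junctions.

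If none passes, repeat with fresh genomic DNA cut just outside the target, alongside a vector-only control. At 28 kb, assembling four or five overlapping PCR products in yeast is a good fallback.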